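An algal physiologist would naturally assume that cells with a good dark-adapted fluorescence ratio are photosynthesising. After long storage, however, the ratio can look respectable while electron transport is undetectable, because it reflects only the potential efficiency of the surviving apparatus.

Likewise, cells that take up the small dye ethidium seem to have opened the large pore of the P2X7 receptor. Yet some exclude a bulkier dye that this pore should admit. In both cases, meeting one requirement is mistaken for meeting them all.

**Exercise**

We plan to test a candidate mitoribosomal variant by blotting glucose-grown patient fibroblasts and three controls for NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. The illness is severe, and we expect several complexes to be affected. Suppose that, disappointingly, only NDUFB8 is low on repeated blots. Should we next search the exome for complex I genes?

**Solution**

Changing course would treat one visible subunit as proof of a working enzyme, and such partial evidence misses failures elsewhere. Like the algal ratio or ethidium uptake, MT-CO2 can reassure falsely. Although made by mitoribosomes, it sometimes stays normal in severe disease while complex IV is deficient. Few patients have been described, but you would risk discarding the right gene.

Test complex IV first. Probe a separate membrane for nuclear-encoded COX4, and measure respiratory chain activities. Reproducibly low COX4 indicates reduced abundance, and activity below the reference range establishes deficiency, whatever MT-CO2 shows. Until then, list complex IV as undetermined and keep the candidate.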